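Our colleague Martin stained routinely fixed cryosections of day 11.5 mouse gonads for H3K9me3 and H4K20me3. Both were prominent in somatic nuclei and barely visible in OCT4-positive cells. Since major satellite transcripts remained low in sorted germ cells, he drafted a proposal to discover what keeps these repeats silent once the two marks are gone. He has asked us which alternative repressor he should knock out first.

Martin should postpone choosing a knockout, because the marks he wants to replace are probably still there. Routinely fixed germ cells at this age can appear almost negative even when neighbouring somatic nuclei stain perfectly. He could spend a year breeding mice to explain a disappearance that never happened.

His next experiment needs spare slides and some fresh gonads. He should wash the slides in PBS, give them another 30 minutes of fixation at 37 °C, for which 4% paraformaldehyde is reasonable, then rinse, block and repeat the staining. A companion slide given ten minutes at room temperature will show whether fixation drives the result. Antigen retrieval is no replacement, since it is additional fixation that preserves the signal.

He should then dry dissociated fresh gonadal cells slowly in fixative and detergent, and compare germ and somatic nuclei in these spreads at identical settings.

We expect somewhat reduced H3K9me3 and clearly reduced but detectable H4K20me3. His proposal can assume that the marks are gone only if both preparations show their absence.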